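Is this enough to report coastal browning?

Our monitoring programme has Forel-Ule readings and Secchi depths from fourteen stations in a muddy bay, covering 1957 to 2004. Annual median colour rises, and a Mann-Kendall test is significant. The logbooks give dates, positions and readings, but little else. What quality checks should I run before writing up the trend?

Most people would start with range checks and outlier filters, but both can miss false browning. Early crews may have carried only the Forel set (1-11), without the Ule set (12-21), giving brown water valid but low numbers.

First count each year's readings of 12 or more at Secchi depths of roughly 2 m or less. If a period has almost none, while comparable full-scale samples have many, exclude it whole, even without a documented equipment change. Retest from when high classes appear consistently. The size of this bias is not established, so report both trends.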